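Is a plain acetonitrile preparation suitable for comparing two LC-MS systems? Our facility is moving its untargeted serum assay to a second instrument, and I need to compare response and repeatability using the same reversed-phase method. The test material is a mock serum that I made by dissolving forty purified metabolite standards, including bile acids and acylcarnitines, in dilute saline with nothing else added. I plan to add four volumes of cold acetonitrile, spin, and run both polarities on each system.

Yes, that preparation suits this material.

There is a reason to hesitate with real serum or plasma. Precipitating those directly can give lower and more erratic signals than bringing them to 1% formic acid first. The favoured explanation, still unproven, is that hydrophobic compounds remain on carrier proteins and are thrown away with the pellet. Bile acids and long-chain acylcarnitines do bind albumin, so your list might raise that concern.

However, your mixture consists of purified standards and saline. It has no albumin or other protein, so there is nothing for acid to release them from. Proceed as usual.

1. Thaw one batch of the mixture, mix it thoroughly and confirm that it is clear. Dispense at least five 50 µL portions, along with saline blanks.
2. Add 200 µL of cold acetonitrile to every tube and vortex for 30 seconds.
3. Chill for 30 minutes, then centrifuge at 16,000 × g for 15 minutes at 4 °C. Do not expect a protein pellet.
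4. Divide each supernatant between two vials so that both instruments receive the same extracts.
5. Run both polarities with matching columns, gradients and injection volumes. Keep the usual mobile phase additives, and make the waiting time in the autosamplers similar.
6. For each compound on each system, calculate the coefficient of variation as 100 × standard deviation / mean. Compare this along with retention time, peak shape and signal relative to noise, since raw counts may not be comparable between instruments.

If one system performs worse, investigate its injector, chromatography and ion source in the ordinary way.

This exercise tells you about the instruments, and it cannot establish recovery from real serum. When you come to assess that, extract replicates of an actual serum pool with and without 1% formic acid added before the solvent, and choose one preparation before starting any study samples.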